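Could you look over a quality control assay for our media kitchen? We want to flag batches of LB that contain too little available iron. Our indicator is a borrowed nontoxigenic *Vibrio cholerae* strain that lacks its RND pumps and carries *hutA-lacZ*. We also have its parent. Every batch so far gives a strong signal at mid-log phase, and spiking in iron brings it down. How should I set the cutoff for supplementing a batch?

Before setting any cutoff, find out whether the signal survives deletion of *cpxR*. Fur represses *hutA*, but the Cpx envelope stress response induces it, and losing RND efflux activates Cpx in ordinary LB. Your indicator could therefore fail perfectly good broth. The spike offers no reassurance, since iron also shuts Cpx down. So does eliminating siderophore synthesis, which suggests that trapped vibriobactin causes the stress.

1. Grow the indicator, its parent and a *cpxR* deletion of each to mid-log phase in one batch.
2. Measure *hutA*, *irgA*, *tonB1* and *vibF* expression. Divide each pump mutant's values by those of its matching pump-intact strain.
3. Confirm that these readouts sense iron, even without CpxR, using about 130 µM dipyridyl for an hour, with and without equimolar iron.

If only *hutA* is high and its excess requires CpxR, you have no evidence that the batch lacks iron. In that case, screen batches with several Fur reporters in the parent, and base your cutoff on chelated and iron-supplemented controls.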